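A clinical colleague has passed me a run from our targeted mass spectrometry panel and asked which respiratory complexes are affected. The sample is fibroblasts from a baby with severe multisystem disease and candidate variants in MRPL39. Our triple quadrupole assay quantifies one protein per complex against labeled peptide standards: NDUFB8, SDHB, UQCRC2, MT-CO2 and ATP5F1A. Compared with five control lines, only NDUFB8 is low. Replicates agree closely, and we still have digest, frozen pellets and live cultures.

It is tempting to answer "complex I only," but my whole view of complex IV is one protein, and MRPL39 belongs to the mitoribosome. In such fibroblasts MT-CO2 can stay at normal levels while its partner subunits and the enzyme's activity fall. If the protein really is there, a mass spectrometer will reassure me just as falsely as an antibody would. Residual synthesis might sustain a long-lived protein, though that explanation is untested.

My first priority is to send pellets for respiratory chain enzymology. My second is to quantify nuclear-encoded COX4 in independent cultures, either by adding validated COX4I1 peptides or by running a dedicated blot. I must keep COX4 out of any normalization set. I want both measurements, because this pattern is known from very few patients and COX4 may not always be the more sensitive marker.

Next I will run the whole-cell digests untargeted. For each subunit I will compute log2(patient/control mean), then group the values by complex and by large and small mitoribosomal subunit. I am looking for complex IV sliding down as a group, and perhaps a slight complex III shift. Complex II should sit near zero, and both ribosomal groups could be low.

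I will fix my criteria now. Activity under our reference range means complex IV deficiency. A reproducible drop below controls in either marker or the group means reduced abundance. I will write "unaffected" only with normal activity and several normal subunits, and only about these cells.

To attribute the losses to MRPL39, I will request wild-type cDNA and control vector transductions of patient and control cultures, taking patient/control ratios within each vector. Improvement should occur only with the cDNA. Uncoupled respiration will help me detect a partial rescue.

Today's reply will say that NDUFB8 is reduced, complex IV is undetermined, and the MT-CO2 value does not weaken the candidate.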